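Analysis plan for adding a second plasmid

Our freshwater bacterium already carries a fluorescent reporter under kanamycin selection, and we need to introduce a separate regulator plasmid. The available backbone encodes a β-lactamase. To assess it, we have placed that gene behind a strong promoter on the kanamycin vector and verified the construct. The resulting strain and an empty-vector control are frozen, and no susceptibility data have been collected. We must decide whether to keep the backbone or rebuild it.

The decision will rest on four conditions: ampicillin agar, carbenicillin agar, ampicillin broth and carbenicillin broth. Ampicillin plates alone could prompt a needless rebuild, because protection can be absent there and present with an analogue or in liquid.

In each condition, both strains will receive 0.5, 1, 5, 10, 15, 20, 25, 35 and 50 µg/ml, sharing plates in separate halves. Close spacing matters because a working range may span less than a doubling and lie below customary doses.

We will record A, the lowest concentration that completely stops the control, and B, the highest that permits the marked strain to grow. If B is at least A, those values bound a provisional window. If both strains stop at one step, we will add doses just beneath it. No value will be borrowed from another condition.

We will keep the backbone if fresh transformants grow within a plate window, contain the plasmid and have no counterparts on a no-DNA plate. Success only in broth will be reported as a possible maintenance condition. Failure in all four will prompt trials of another gene.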